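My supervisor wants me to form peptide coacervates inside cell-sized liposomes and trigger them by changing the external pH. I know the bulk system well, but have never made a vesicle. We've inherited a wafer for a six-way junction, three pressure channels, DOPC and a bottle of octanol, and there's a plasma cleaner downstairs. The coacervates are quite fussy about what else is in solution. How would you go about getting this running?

Your kit suits octanol-assisted liposome assembly, but test the additives first.

1. Check bulk coacervation with 15% glycerol, traces of poloxamer 188 and saturating octanol.
2. Cast and plasma-bond PDMS chips. Coat only the outer and exit channels with 5% PVA for five minutes, keeping air pressure on the other inlets. Clear them and bake at 120 °C for 15 minutes.
3. Practise with dye, using 2 mg/mL DOPC in octanol, glycerol in both aqueous phases and 5% poloxamer outside only.
4. Encapsulate peptide, weakly buffered at a pH where it stays dissolved, with pyranine to report pH.
5. Add stronger, isotonic trigger buffer and allow minutes or longer. Acetate speeds acidification, and ammonium speeds alkalinisation.

Allow several weeks, mostly for coating. If glycerol must go, check dye retention, since 5% poloxamer can then rupture vesicles in some setups. If yours burst, try 0.1% w/v, with more lipid if oil caps persist. If the additives still interfere, use emulsion transfer, which is easier and surfactant-free but gives mixed sizes.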